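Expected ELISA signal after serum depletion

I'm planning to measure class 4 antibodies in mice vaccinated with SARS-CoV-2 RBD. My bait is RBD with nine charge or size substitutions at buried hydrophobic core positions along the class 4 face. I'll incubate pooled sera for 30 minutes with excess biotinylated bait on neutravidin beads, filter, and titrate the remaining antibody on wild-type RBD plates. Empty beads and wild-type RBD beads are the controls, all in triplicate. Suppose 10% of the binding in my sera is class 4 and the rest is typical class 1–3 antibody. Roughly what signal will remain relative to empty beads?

The detail that matters is that your nine substitutions are in the buried core. Antibodies contact surface residues, whereas core residues hold the domain together. Even one buried charge can seriously destabilise a small domain, so nine charge or size changes will very probably misfold it, if it expresses at all.

A folded bait lacking only the class 4 epitope would remove the class 1–3 antibodies and leave about 10% of the binding. However, most class 1–3 antibodies recognise conformational epitopes. They will largely ignore misfolded bait, even in excess, and then bind your wild-type plates.

I would therefore expect most of the signal to remain, very roughly 70–100% of the empty-bead value, depending on how much antibody recognises linear epitopes or surviving structure. Wild-type beads should deplete almost to background, making the result look misleadingly like a dominant class 4 response.

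Redesign the bait with a few substitutions at exposed class 4 positions. Before using sera, confirm that it binds ACE2 and conformational class 1–3 monoclonals but has lost binding to class 4 monoclonals.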